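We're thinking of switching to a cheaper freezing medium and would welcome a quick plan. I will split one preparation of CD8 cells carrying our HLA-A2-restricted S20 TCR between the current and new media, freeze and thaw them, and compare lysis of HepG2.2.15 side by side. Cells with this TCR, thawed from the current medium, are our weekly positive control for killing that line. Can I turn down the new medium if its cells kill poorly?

Put both thawed arms on the same plate of HepG2.2.15, because that paired comparison will answer your question. Give them identical thawing and resting conditions, count viable TCR-positive cells, and titrate the effector-to-target ratio so that saturation doesn't hide a difference. Include untransduced cells and wells for spontaneous and maximum lysis. Record recovery separately, since a medium can lose cells while leaving the survivors functional.

I would ask for another, unrelated target if you were judging an unfamiliar receptor. An antigen-positive line can go unseen by a working TCR, as happens with HepG2.2.15 and the envelope epitope S172. Your weekly control, though, already uses this exact receptor, subset and line, and the current-medium arm will verify that pairing on the day. The only thing changing is how the T cells were frozen, so one line is sufficient.

Set your acceptable loss beforehand and repeat with independent freezes. If the current-medium cells kill normally and the others consistently fall below your limit, turn down the cheaper medium.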